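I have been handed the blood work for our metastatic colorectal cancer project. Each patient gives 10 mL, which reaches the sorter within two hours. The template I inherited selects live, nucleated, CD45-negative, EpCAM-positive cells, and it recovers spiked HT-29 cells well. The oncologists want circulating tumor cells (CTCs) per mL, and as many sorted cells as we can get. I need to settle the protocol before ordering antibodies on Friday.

What catches my eye is that CD45 removes cells before EpCAM is even considered. Some real CTCs carry CD45, which they can acquire from leukocyte vesicles within hours. I could be losing a third, or far more or less, so no fixed correction will do. HT-29 cells start out CD45-negative and would never warn me.

I will pool CD3, CD14, CD16, CD19, CD20 and CD56 in one lineage channel, dropping any marker the tumor expresses. CD45 gets its own channel, alongside EpCAM, a viability dye and a nuclear stain. With fresh blood, I will work in this order:

1. I gate singlets and scatter generously, since these cells can be leukocyte-sized, and keep live, nucleated events.
2. I separate lineage-negative from lineage-positive cells and retain both.
3. I select EpCAM-positive cells in each, setting the threshold with fully stained healthy blood and fluorescence-minus-one controls.
4. I divide the lineage-negative cells by CD45 and sort both subsets.
5. I collect lineage-positive candidates separately, because CTCs can also carry CD3, CD14 or CD16. They need imaging, and ideally copy-number profiling, before I count or discard them.

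My total per mL is (both lineage-negative subsets + verified lineage-positive CTCs) / blood volume. I will report each subset too.

Equal volumes of healthy blood will give each subset's background. I will also spike cells cultured for about 16 hours with leukocytes across a permeable insert, confirming that they gain CD45 and stay lineage-negative.

Evidence on purity is thin, so I will image double-positive events for doublets and look for copy-number alterations absent from the patient's leukocytes. Most cells may fail sequencing, so I need extras.

The oncologists should know that I will still miss clusters and EpCAM-negative cells, and that conventional prognostic cutoffs do not apply to this total.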